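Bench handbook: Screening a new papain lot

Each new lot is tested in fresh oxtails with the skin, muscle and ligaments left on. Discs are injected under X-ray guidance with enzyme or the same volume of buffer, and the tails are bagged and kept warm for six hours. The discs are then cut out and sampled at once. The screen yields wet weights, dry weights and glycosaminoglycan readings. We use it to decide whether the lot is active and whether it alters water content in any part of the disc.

1. Establish where the discs spent the incubation, because this determines the controls. When isolated discs swell freely in culture medium, control outer annulus can rise above its fresh water content. Treated discs may then seem dehydrated while remaining near native values, and day 0 discs are needed to tell. Our discs stay inside the tail and never meet medium, so the usual buffer control is sufficient.

2. Randomize discs within every tail to enzyme or buffer. This keeps differences between animals and disc levels from being mistaken for an enzyme effect.

3. Harvest both groups at the same time after injection, alternating between them so that any drying on the bench affects them equally.

4. Cut about 50 mg each of outer annulus, inner annulus and nucleus into separate preweighed tubes. Pooling could hide a change confined to one region. Avoid rinsing, which may add water.

5. Weigh immediately, since small pieces lose moisture quickly. Lyophilize to constant mass so that leftover water is not counted as solids, and calculate water (%) = 100 × (wet − dry)/wet.

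6. Estimate enzyme minus buffer for each region. Include tail in the model, because discs from one animal are related, and adjust the confidence intervals for the three comparisons. Read this difference as the effect of the enzyme on hydration.

7. Judge the activity of the lot from glycosaminoglycan per dry mass, because water can barely move despite substantial digestion. Cleaved fragments may remain trapped in an intact tail, so follow an unchanged reading with a direct enzyme activity assay before rejecting the lot.

8. Revisit the controls if the screen ever moves to organ culture. Evidence for control swelling is limited and laboratories disagree, so compare fresh and buffer-injected cultured discs under your own conditions at that point. The present screen needs no additional group.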